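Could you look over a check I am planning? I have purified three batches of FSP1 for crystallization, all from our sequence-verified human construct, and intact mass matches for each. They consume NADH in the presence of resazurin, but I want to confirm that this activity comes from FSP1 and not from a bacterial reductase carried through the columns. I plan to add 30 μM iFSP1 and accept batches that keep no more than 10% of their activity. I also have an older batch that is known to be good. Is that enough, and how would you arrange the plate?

Your plan is sound, and I would keep the single 30 μM dose.

That dose causes trouble when someone expects purified mouse FSP1 to resist it. Although iFSP1 is human-specific in cells, its IC50 in this assay is around 13 μM for mouse protein and 0.33 μM for human, so 30 μM substantially inhibits both. Telling them apart requires curves for each and a test near 2 μM. Your batches are all confirmed human protein, however, and you are asking how much of their activity can be inhibited. A nearly saturating dose suits that question and should leave only about 1% of FSP1 activity.

Here is how I would run it.

1. Give each new batch and the older reference triplicate wells with 30 μM iFSP1 and triplicate wells with the same amount of solvent alone.

2. Include enzyme-free blanks with and without the compound, so that background NADH loss and any optical effect of the inhibitor can be subtracted.

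3. Keep protein, NADH and resazurin concentrations the same throughout. Check that the compound stays dissolved, and give all wells the same incubation before starting the reaction.

4. Measure the initial, linear rates and subtract the matching blanks. Calculate percent remaining as 100 × corrected inhibitor rate / corrected solvent rate.

5. Look at the reference first. It should be almost completely inhibited. If it is not, check the inhibitor stock and assay before judging the new material.

6. Accept batches with 10% or less remaining. That is a reasonable working limit, though not a validated one, so confirm that your reference consistently clears it. Repeat any failure, and if substantial activity persists, investigate a contaminant and consider another purification step.

Also compare the uninhibited rate per milligram with the reference, since a partly inactive batch can still be fully inhibited. Batches that pass can go on to crystallization.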